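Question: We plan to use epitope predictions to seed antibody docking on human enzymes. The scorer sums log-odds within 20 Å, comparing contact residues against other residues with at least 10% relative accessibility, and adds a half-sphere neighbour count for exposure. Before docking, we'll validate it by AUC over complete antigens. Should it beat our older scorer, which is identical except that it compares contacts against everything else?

Best answer: You are taking information out of one feature and trusting another to put it back. That trade breaks even only if the substitute captures everything useful that was removed, and two measures of one property often don't overlap that well.

What you've removed is the compositional difference between surface and core, which supplies much of the sum's power when complete antigens are scored. Your substitute is the neighbour count. In practice, geometric exposure doesn't fully replace that signal, so expect a lower AUC from the newer scorer.

For this validation, put the buried residues back: label everything within 4 Å of the antibody as epitope and use all the rest as background. Keep the half-sphere count, negated, and combine it as (1 − α) × sum + α × exposure, tuning α within training folds. Expect it to add only about 0.01 to the unfiltered sum.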